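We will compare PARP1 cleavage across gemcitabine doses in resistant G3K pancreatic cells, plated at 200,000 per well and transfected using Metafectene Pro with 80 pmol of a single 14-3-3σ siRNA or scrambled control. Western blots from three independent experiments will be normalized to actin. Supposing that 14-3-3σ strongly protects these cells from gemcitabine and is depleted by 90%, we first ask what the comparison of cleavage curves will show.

Let's ask what else each ingredient does. The siRNA, roughly 40 nM if we use 2 mL, can repress partly matching transcripts, and the scrambled sequence will not reproduce that. But to erase the result, those effects would have to protect the cells about as strongly as losing 90% of a major protector sensitises them. That is unlikely, although they could alter the size of the shift.

The lipid stresses membranes and can cause some cleavage itself. Both arms receive it, and drug-free lanes will show that baseline, so it should not hide a strong effect.

Then we have the wash, which removes detached apoptotic cells along with their cleaved PARP1. Heavy detachment could flatten the top of the knockdown curve, so we pool floating and attached cells. Actin can also be cleaved in late apoptosis, but usually too little to reverse the comparison.

We should therefore see the knockdown curve shifted towards lower gemcitabine doses, with more 89 kDa fragment than in the scrambled control at intermediate doses, provided our range is high enough to challenge these resistant cells. The curves may converge at the extremes. A second siRNA or a rescue would later secure the attribution to 14-3-3σ.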